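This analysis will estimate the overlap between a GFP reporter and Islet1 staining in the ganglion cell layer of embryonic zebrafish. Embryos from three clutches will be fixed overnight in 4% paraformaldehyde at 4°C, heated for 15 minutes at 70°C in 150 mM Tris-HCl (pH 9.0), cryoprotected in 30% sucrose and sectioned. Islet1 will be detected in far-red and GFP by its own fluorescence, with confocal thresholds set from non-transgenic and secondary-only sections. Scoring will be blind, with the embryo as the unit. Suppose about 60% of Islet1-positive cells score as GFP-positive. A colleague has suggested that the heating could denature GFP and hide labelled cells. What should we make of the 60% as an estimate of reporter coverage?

Heating would lower the estimate only if it pushed GFP-expressing cells below threshold. The chromophore sits within a very stable barrel, which in common GFP variants loses fluorescence rapidly only at roughly the upper 70s Celsius and above. Fifteen minutes at 70°C falls short of that, the protein will already be fixed in place, and pH 9 is well tolerated, whereas acid would quench it. Some dimming is possible, but because thresholds are set against non-transgenic background, a modest loss would reclassify only the faintest cells. Hiding 40% of the population would require either severe loss or many cells that were barely detectable to begin with, and nothing here suggests either.

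We will therefore calculate the double-positive fraction for each embryo and report the mean with a confidence interval, showing the three clutches separately. The result will be read at face value: the reporter detectably labels about 60% of Islet1-positive cells in the ganglion cell layer at this stage, giving substantial but incomplete coverage.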